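In androgen receptor (AR)-positive prostate cancer cells, AR antagonists lower the threshold for stress granule assembly. Enzalutamide and mild arsenite together induce granules, although neither does alone. Under this combined stress, AR siRNA delays assembly in LNCaP cells: they lag at 30 and 60 minutes, and the gap fades by 75 minutes. The delay also disappears above about 100 µM arsenite. The usual high-dose assay, or a single late fixation, would therefore miss the effect.

Sensitization comes from inhibiting the AR pathway rather than from general drug toxicity, but the mechanism is unknown. The cause of the delay is unsettled. Degrading nearly all AR protein for a few hours, with its mRNA intact, does not reduce granule formation. One possible explanation is that the mRNA itself supports assembly. However, the delay rests on one siRNA, and could instead reflect off-target effects or prolonged AR loss.

To test AR's contribution, pretreat control and knockdown cells with enzalutamide for 24 hours, using 10 µM as a starting concentration, and then add 20 µM arsenite. This dose works but is not an established optimum. Fix parallel wells 30, 60 and 75 minutes after adding arsenite, and stain for G3BP1 with YB-1 or YTHDF3.

Include vehicle and each treatment alone, and confirm that only the combination induces granules in control cells. If arsenite alone induces them, first try a lower dose. If nothing does, titrate arsenite with and without antagonist before concluding that your cells are not sensitized. Use high-dose arsenite as a positive control, to show that both groups can form granules.

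Before attributing a delay to AR, confirm it with an independent siRNA, and check that levels of major granule proteins are unchanged. A protein degrader tests whether acute protein loss is enough, provided that the mRNA persists and you score the same early times. It cannot by itself establish a role for the RNA.

Sensitization holds in LNCaP and V16-D cells. In LNCaP, it extends to other AR antagonists and to mild endoplasmic reticulum or osmotic stress. It is absent in AR-negative PC-3 cells, and when docetaxel or olaparib replaces the antagonist. Estrogen receptor knockdown similarly delays assembly in MCF7 breast cancer cells stressed under estrogen pathway inhibition. Sensitization in enzalutamide-resistant cells is not established, nor is the delay in other prostate lines or with other stressors, so run the same controls and time course there.

Judge AR's contribution from a time course under antagonist plus mild arsenite, and report a gap that closes as delayed assembly, not as a requirement for AR.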